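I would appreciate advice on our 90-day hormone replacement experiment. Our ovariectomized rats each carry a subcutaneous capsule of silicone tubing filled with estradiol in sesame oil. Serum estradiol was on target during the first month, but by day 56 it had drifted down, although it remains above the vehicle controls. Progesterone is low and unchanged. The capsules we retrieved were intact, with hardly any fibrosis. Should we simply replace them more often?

Yes, replace the capsules before estradiol leaves your target range, starting with a four-week interval. Release slows as the reservoir empties. A similar late fall can occur when living ovarian cells are implanted in calcium alginate, where the gel is a suspect. Labs disagree about that effect, so anyone using those grafts should track estradiol weekly for 90 days. Your tubing contains neither cells nor alginate, so ordinary depletion is the sensible reading. Assay the estradiol left in retrieved capsules, and confirm that serum levels recover with fresh ones.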